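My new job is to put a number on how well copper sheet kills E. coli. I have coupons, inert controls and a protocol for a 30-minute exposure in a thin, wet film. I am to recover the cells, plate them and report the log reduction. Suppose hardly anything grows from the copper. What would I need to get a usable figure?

In wet films on copper metal, E. coli's 30-minute log reduction has no detectable downward trend from about 10^5 to 10^9 cfu/mL. I can therefore gain survivors by loading more cells, whereas repeating blank plates only gives another bound. I'll preserve the pre-culture method and contact time, since each affects killing. Because density results vary by lab, I'll first expose the same replicate cultures at both loads together, with matched controls, briefly enough to count both. If log10(control count / copper count) agrees within scatter, I'll work at the heavier load.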